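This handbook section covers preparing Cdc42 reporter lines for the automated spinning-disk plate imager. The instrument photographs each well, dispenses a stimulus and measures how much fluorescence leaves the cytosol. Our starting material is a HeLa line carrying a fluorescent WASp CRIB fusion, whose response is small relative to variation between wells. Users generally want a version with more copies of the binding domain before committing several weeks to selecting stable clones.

Settle the arrangement of the domains before selecting clones. Directly repeated WASp CRIBs occupy the plasma membrane ahead of any stimulus, and weakening the promoter does not cure this. Software that normalizes each well to its first frame will conceal the spoiled baseline.

1. Prepare three candidates: a lone CRIB fusion, two CRIBs with the fluorescent protein between them, and one CRIB joined to dimericTomato. The last two gain avidity while partly avoiding membrane localization at rest.

2. Inspect raw images of untreated wells next to wells expressing free fluorescent protein, and reject strongly outlined candidates. This is the decisive check, because an outline need not represent active Cdc42 and probably narrows the assay window. The tandem's behavior is known only qualitatively from one construct, and the proposed cause, strengthened lipid binding, remains untested.

3. Gate on dim cells, because excess free reporter masks movement. Dispense rapamycin to bring a coexpressed, recruitable ITSN1 catalytic region to the membrane, and follow each well for about five minutes. This activates endogenous Cdc42.

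4. Export background-corrected cytosolic intensities and compute 100 × (1 − after/before). Plan for losses near 15% with the lone domain, 20% with the sandwich and 30% with the dimer. Repeat the comparison for any other binder, since TNK2 and Pak4 domains bind overexpressed active Cdc42 yet relocate poorly in all three formats.

5. Require an increased membrane-to-cytosol ratio and review a membrane marker, because shape changes can imitate recruitment.

6. Run Rac and Rho activator wells to assess selectivity. Follow with constitutively active GTPases tethered in the nucleus, or on mitochondria for reporters that stay outside it. The WASp dimer passes the activator test but can bind overexpressed active Rac1.

7. Default to dimericTomato–WASp CRIB for the widest window, or an N-WASP CRIB sandwich when Rac discrimination is essential. Either may detect Cdc42's nearest relatives. Requalify resting images and response size after changing linker, tag or cell line.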